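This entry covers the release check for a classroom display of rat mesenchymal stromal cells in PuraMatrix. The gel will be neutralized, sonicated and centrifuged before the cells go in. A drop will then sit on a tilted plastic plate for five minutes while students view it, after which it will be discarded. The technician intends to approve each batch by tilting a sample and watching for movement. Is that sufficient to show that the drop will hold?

Yes, the tilt test is sufficient. It misleads when it is used to predict retention on living tissue. Neutralized, sonicated and centrifuged PuraMatrix clings to a tilted plate but almost disappears from a beating rat heart within an hour, which is why heart coatings use unneutralized peptide. Here the whole job is to stay on sloping plastic for five minutes, and the test measures exactly that.

1. Prepare the gel as planned, finishing the sonication and centrifugation before adding cells. This preparation keeps cells alive at ten minutes and is suitable for brief bench work.
2. Mix in the cells gently, at the density intended for class. The test sample should have the same composition as the display, including the liquid that comes with the cells.
3. Take a plate of the type the students will use. Adhesion depends on the surface, so a different plastic or coating would answer a different question.
4. Dispense the display volume and let it settle for the same time as it will in class. A larger drop is heavier and may slide when a smaller one holds.
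5. Mark the lower edge of the drop on the underside of the plate. The mark makes slow creeping easy to see.
6. Raise the plate to the display angle and leave it for the full five minutes at classroom temperature. These are the conditions that the gel has to withstand.
7. Compare the edge with the mark, and record the batch, volume, angle and time. Remake any batch that runs, since it would also run in front of the students.

Approve a batch that holds its position, and mix a fresh portion with cells just before the demonstration. No change of formulation or test on tissue is needed.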